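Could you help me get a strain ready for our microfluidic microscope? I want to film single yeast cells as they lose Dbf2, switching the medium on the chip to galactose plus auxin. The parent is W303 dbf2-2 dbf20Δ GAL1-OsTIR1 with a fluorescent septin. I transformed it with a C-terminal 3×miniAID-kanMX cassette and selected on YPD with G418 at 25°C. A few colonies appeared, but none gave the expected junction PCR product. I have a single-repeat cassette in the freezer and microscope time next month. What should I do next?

Plates like yours arise when correct integration kills the cell, leaving mostly mistargeted clones or those with suppressors. Without Dbf20, the weakened Dbf2-2 protein supplies all of an essential activity, and a C-terminal tag pushes it below what survival requires. This needs neither auxin nor OsTIR1 induction. One miniAID repeat is lethal too, so leave that cassette in the freezer.

What you need is CDC14-TAB6-1, introduced before the tag. Dbf2 helps release Cdc14 from the nucleolus, and this dominant allele loosens the anchoring. The three-repeat strain then grows well but still stops proliferating when degradation is induced.

1. Cross or integrate CDC14-TAB6-1 into your septin-marked parent, and confirm it by sequencing.
2. Repeat the 3×miniAID-kanMX transformation, with the same selection at 25°C. Check the junctions and sequence dbf2-2, since recombination can remove its mutations.
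3. Before loading a chip, spot the clones and their untagged parent at 30°C on YPD and on 2% raffinose, 1% galactose medium with and without 0.1–0.25 mM indoleacetic acid. Keep clones that fail only on galactose plus auxin.
4. Freeze independent isolates, recording their markers and whether wild-type CDC14 remains.
5. Run a western blot time course in your imaging medium at your imaging temperature. Use it to choose the scoring window, because stalled growth does not prove that the protein is gone.
6. Film the untagged CDC14-TAB6-1 parent alongside, matching heat, sugar, auxin and cell-cycle stage. Deregulated Cdc14 can alter phosphorylation by itself.

Do not expect a field of uniformly arrested cells. At 30°C, depleted cells can still split their septin rings and rebud, so score budding and lysis, and measure DNA content in a parallel culture. If you want to warm the chip as well, pilot that separately, since untagged cells with the bypass exit mitosis at up to 35.5°C.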